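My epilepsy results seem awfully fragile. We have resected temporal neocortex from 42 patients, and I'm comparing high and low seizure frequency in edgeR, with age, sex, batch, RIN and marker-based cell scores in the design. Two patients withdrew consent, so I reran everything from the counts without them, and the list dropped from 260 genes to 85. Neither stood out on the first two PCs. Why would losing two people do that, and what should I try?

Most likely, many genes sat just under your FDR cutoff, where a small power loss can remove them together. Plot old against new log fold changes. A tight diagonal, with lost genes now around FDR 0.05 to 0.15, means little has changed.

If effects shifted, refit the 40 using their original cell scores, gene filter and seizure groups, if consent terms permit. Recovery implicates those recalculated inputs. Correlate old and new scores, ignoring sign, and rebuild or drop any unstable one. Check oligodendrocyte precursors first, if included, as their markers can share little signal. A median pairwise marker correlation near 0.1 in your samples argues for dropping that score. If the list doesn't recover, those patients were probably influential through their covariates or group balance, which PCA can miss.

Use glmQLFit with robust = TRUE, then rerun dropping 100 random pairs to see whether such falls are typical. Report effect sizes and prioritise genes that persist.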